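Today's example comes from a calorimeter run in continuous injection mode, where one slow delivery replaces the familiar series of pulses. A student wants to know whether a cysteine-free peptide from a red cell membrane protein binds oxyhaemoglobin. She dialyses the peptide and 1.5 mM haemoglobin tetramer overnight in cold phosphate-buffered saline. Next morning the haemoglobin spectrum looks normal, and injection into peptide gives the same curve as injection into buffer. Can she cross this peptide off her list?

Notice that the haemoglobin spent a night above 1 mM with no reductant. Even at 4 °C, oxyhaemoglobin autoxidises, releasing superoxide and peroxide that probably damage binding surfaces. Her spectrum reports on the haem, so it cannot vouch for the side chains. And because the trouble precedes loading, continuous injection is just as vulnerable as pulses. Her result is inconclusive.

She should start with fresh material, since the damage may be irreversible. Both partners go into overnight dialysis at 4 °C against saline buffered as before, now containing fresh 1 mM β-mercaptoethanol. That is 70 μL per litre. She then repeats the run and subtracts an injection of haemoglobin into dialysate. Alternatively, she can gel-filter both into plain buffer and promptly inject 600–800 μM peptide into 20–40 μM haemoglobin.

Now, the evidence for this precaution is narrow, and the oxidation is inferred. So she should also try a known binder against the old and protected haemoglobin. If it binds only the protected sample, her handling was at fault.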